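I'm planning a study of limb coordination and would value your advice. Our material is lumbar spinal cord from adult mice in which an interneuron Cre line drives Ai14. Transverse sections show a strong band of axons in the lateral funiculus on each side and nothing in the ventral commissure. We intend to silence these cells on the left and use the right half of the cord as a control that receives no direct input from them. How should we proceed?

Calling these cells uncrossed now could leave you with a control side that actually loses input. Ai14 can display a compact band while missing solitary crossing fibers completely, so the funiculus is no measure of sensitivity at the commissure. Any endings on the right would also blend into that side's own red processes.

Trace before you silence:

1. Inject a strong Cre-dependent AAV encoding membrane-bound GFP into the left cord only, and leave it three to four weeks.
2. Try several segments, including injections as large as you can keep unilateral. Small ones can miss crossing cells.
3. Make sure that green cell bodies are tdTomato-positive and confined to the expected laminae on the left.
4. Search consecutive sections of the right gray matter, starting opposite the injection, as well as the commissure. Endings may be all you find.

If both remain empty, document the segments and injection sizes, and seek confirmation from single-axon tracing. This concern rests on limited cortical evidence, so only your own tracing will show whether it applies here.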